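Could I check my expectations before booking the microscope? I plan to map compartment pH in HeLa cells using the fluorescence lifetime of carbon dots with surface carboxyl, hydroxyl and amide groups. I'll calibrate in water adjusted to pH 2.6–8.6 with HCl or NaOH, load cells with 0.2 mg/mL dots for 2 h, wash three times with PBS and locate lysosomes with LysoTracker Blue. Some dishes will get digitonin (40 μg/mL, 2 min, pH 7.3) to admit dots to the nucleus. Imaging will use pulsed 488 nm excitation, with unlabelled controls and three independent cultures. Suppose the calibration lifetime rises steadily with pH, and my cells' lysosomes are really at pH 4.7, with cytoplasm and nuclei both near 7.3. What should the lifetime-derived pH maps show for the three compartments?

These dots report pH through emissive surface states, so anything else that touches their surface can also change the lifetime. The main risk is therefore transferring the calibration from water to cells. HCl and NaOH set pH but leave ionic strength low and variable, with little buffering near neutrality. Medium, PBS and cytoplasm supply roughly 0.15 M salt, which shifts carboxyl ionisation, while phosphate can assist proton transfer. Proteins and metal ions can bind the dots, quenching or stabilising their emission, and nuclear histones are likely partners for a negatively charged surface. With the response spread over six pH units, a shift of one sixth of its range would mimic roughly one whole unit. That is quite plausible for unprotected dots, and unlabelled controls would not reveal it.

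Digitonin also does more than admit dots. It lets soluble proteins escape and equilibrates the cytosol and nucleus with the bath. A bath at 7.3 changes their true pH little, but the dots' surroundings will differ from those in intact cells, where apparently cytoplasmic signal may partly come from endosomes.

LysoTracker Blue is a weak base and could raise lysosomal pH, but brief nanomolar staining is very unlikely to erase a 2.6-unit difference, and it is barely excited at 488 nm.

Lysosomes will most likely show the shortest lifetimes and look most acidic, but the maps should not be expected to read 4.7, 7.3 and 7.3. Values are likely to be offset, and nuclei and cytoplasm may appear different despite equal pH. The size and direction of those errors require measurement. Each compartment should be calibrated in cells clamped at known pH with high-potassium buffers, nigericin and monensin, with a separate series for digitonin-treated dishes. Until then, the images are lifetime maps with only a qualitative pH interpretation.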